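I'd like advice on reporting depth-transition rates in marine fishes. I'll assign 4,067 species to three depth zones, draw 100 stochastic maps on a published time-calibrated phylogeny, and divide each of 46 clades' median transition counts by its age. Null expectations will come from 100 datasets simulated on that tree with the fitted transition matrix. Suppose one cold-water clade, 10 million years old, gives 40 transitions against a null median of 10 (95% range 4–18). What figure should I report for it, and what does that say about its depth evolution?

The straightforward figure is 40 transitions over 10 million years, or 4 per million years, against a null median of 1 (95% range 0.4–1.8). That is a whole-clade rate, so the ratio to the null is the better figure for comparing clades of different sizes.

Could faulty divergence dates create the excess? Observed and null counts are divided by the same age, so it cancels in their ratio. Stretching the whole tree would also leave the null counts unchanged, because the fitted rates would shrink to match. The error would have to compress this clade relative to the rest. Its branches would need to be roughly two and a half to three times longer just to bring 40 within the null range, and about four times longer to make it typical. Ordinary dating errors of a few tens of percent fall well short.

The result holds. Report 4 transitions per million years, four times the null expectation: this clade has changed depth zone unusually often for its age and richness.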